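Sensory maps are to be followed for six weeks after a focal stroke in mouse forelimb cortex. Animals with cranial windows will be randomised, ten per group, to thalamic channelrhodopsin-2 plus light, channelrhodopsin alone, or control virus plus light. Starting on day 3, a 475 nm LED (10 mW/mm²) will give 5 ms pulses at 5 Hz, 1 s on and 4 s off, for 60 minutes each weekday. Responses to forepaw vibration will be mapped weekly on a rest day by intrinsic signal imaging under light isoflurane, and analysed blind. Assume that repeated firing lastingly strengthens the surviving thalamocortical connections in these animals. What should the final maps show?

The final maps should show better recovery of the forelimb representation in mice given channelrhodopsin plus light. Forepaw vibration should evoke a stronger response, probably over a larger area, in surviving cortex beside the infarct. Both control groups should show weaker, partial recovery and resemble each other. The infarct core will remain unresponsive.

The reason is that forepaw signals reach cortex through thalamocortical axons, some of which survive around the lesion. Each session delivers 3,600 pulses at a rate these axons can follow, with rests that limit synaptic depression and opsin desensitisation. Given that repeated firing lastingly strengthens their connections, the same vibration will recruit more cortical activity and produce a larger intrinsic signal. The difference should build over the weeks, although its size cannot be predicted from the information given.

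Because intrinsic imaging measures a blood response, it is reasonable to ask whether stimulation could improve the maps simply by raising blood flow. For that to happen, the vascular effect would have to persist into the imaging day or rescue a substantial amount of tissue. Flow increases evoked by light or activity generally subside within seconds to minutes, whereas mapping takes place on a rest day and measures the change from baseline caused by vibration. By day 3, the infarct is also largely established, leaving little tissue for extra flow to save. The light is on only 0.5% of the time, averaging 0.05 mW/mm², so heating is negligible, and the control virus group receives the same illumination. Altered perfusion is therefore an unlikely explanation for the difference.

The channelrhodopsin-only group accounts for expression of the opsin, and all groups share the window and anaesthesia. Stronger week-six maps in the stimulated group than in both controls can be read as improved recovery of sensory responses caused by thalamocortical stimulation.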